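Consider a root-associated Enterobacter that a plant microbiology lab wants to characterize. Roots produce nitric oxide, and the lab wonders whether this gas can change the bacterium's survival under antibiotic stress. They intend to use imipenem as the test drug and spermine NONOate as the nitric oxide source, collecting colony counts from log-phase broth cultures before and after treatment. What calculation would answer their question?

Begin with a culture holding N₀ viable cells. After treatment, it holds N, so survival is S = N/N₀. Protection is then P = S(imipenem plus donor)/S(imipenem alone).

Both terms come from cells in a particular medium. Taking their ratio does not cancel that medium's influence if it changes the response to NO.

Such a change is known in one E. coli strain and one Salmonella strain. With 750 µM spermine NONOate, few cells withstand imipenem in rich broth, whereas most do in minimal glucose. The leading explanation is better maintenance of the proton motive force in broth, but deeper growth arrest in minimal medium could be responsible. For Enterobacter, the pattern is something to check.

It follows that P near 1 in broth cannot rule out a large P in minimal medium. The second value needs its own measurement.

Therefore, grow and treat cells in both LB with 4% glycerol and E salts with 0.4% glucose. Start with that donor dose, 12.5 µg/ml imipenem and 2.5 hours. Include untreated and donor-only cultures, confirm that imipenem kills, and lower the donor dose if it kills alone. Calculate P twice and report each value with its medium.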